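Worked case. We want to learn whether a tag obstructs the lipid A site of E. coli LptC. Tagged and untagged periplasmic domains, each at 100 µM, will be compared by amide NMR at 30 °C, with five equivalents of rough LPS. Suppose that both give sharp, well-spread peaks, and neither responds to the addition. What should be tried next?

Misfolding is unlikely, because well-spread peaks indicate folded proteins. Consider instead what both samples share, a ligand with little affinity for water. Material of this kind can remain largely out of a protein's reach, so that a working site looks just like a blocked one.

Here, five nominal equivalents of rough LPS may occupy very little of either construct. Identical spectra therefore cannot clear the tag, nor do they show that both proteins are inactive. Detergent is no dependable rescue, since rough LPS can fail with these transport proteins even then.

The next experiment should use smooth LPS, which carries the same lipid A on a molecule better dispersed by its O-antigen. Titrate the untagged domain first, without detergent, from about 0.1 mg/mL. Measure intensities at each step, since other proteins can lose whole domains from the spectrum at 0.2–0.5 mg/mL, probably through micelle binding. If signals persist, proceed to about 0.8 mg/mL and look for small, clustered shifts without saturation. Then test whether the same residues respond in the tagged domain at identical doses.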